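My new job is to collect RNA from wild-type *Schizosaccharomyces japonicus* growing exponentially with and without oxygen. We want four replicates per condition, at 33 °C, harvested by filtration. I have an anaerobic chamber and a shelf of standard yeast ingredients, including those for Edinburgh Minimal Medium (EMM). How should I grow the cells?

The comparison assumes that one medium will sustain growth in both conditions. A recipe that is dependable in one environment may be less so in another, and then the treatment becomes entangled with whether the cells are growing at all. If my anaerobic cultures stalled, I would label the transcripts of arrest as adaptation to anoxia.

EMM is a reasonable candidate. This yeast needs no added sterols, and can roughly match its aerobic rate in anaerobic EMM at 37 °C. But reports from different laboratories conflict, and the reason is untested, so even adopting 37 °C would guarantee nothing.

I will therefore try EMM at 33 °C first, beside yeast extract with supplements (YES), each with and without oxygen. Aerobic overnights at 30 °C will seed precultures in the same media, purged of oxygen, inside the chamber. At the end of exponential phase, those will seed the anaerobic flasks that I measure. This passage dilutes lipids made in air. *S. pombe* goes in too, and should stop growing if oxygen is excluded.

If EMM sustains growth, its curves will set my harvest times. If it fails only anaerobically while YES works, I will use YES for both conditions.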